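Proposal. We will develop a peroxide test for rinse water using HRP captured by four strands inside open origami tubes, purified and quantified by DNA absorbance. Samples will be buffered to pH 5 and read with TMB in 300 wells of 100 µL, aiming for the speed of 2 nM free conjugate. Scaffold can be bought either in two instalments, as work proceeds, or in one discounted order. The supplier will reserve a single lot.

Review. Variation between deliveries is the usual objection to instalments, and the reserved lot disposes of it.

My concern is that a single order must be sized before anyone knows what a unit of the assembled material does. Once a catalyst is housed in a structure, activity per structure depends on how many are occupied and possibly on conditions within. Equating tubes with free HRP gives 60 pmol for these wells. If the tubes underperform, that supply will give weak colour, and the test may be wrongly judged insensitive.

Such tubes can have a maximum rate about fivefold below free conjugate with oPD at pH 5. TMB can fare worse, perhaps because DNA's hydration layer excludes hydrophobic molecules. Allowing 10–20 times the free concentration would mean 600–1,200 pmol, but that allowance is unmeasured and could be wasteful. The evidence across laboratories is mixed: in closed cages with high loading, HRP can turn over ABTS at pH 7.5 some 9–10 times faster than when free. The reason for the contrast is untested.

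Please buy in instalments, and use the first to measure activity with your own TMB mixture. Cover 0.1 to 40 times the free concentration across independent loadings. Add empty origami that cannot capture enzyme to the reference, and match pH, salts and solvent. From blank-corrected initial slopes, obtain r, the rate per mole of origami relative to free conjugate. Then size the second order as 60/r pmol plus repeats, all divided by your purification recovery.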